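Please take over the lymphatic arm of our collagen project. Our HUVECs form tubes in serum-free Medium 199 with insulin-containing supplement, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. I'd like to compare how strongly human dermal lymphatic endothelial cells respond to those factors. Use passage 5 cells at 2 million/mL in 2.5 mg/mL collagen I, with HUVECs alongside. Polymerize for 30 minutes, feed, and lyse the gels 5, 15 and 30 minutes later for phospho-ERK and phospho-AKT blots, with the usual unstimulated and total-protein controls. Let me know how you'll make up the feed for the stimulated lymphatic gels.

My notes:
I need to settle whether lymphatic cells require anything different in the feed. VEGF-C is the tempting addition, since it is their usual growth factor. But it drives both ERK and AKT through VEGFR-3, and I've been asked how strongly these cells respond to the HUVEC factors. Adding it would make their signal impossible to attribute. A weak response to the existing mixture would be a legitimate answer.

Could they need serum to stay healthy? That might matter over days of tube formation, but these cells spend at most an hour in collagen before lysis. I don't expect much death in that time, and serum would raise both phosphorylation baselines. Insulin will also lift phospho-AKT, and fresh contact with collagen will contribute some ERK activity. However, unstimulated gels fed the same supplemented medium and lysed alongside will share those inputs, so I can measure each cell type against its own background. The supplement stays.

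Delivery deserves more thought. Proteins this small should diffuse a few hundred micrometres through dilute collagen in five minutes, and somewhat over half a millimetre in thirty. Early lysates may therefore include cells that have barely seen the factors, and the water in the gel will gradually dilute the feed. That could blunt the apparent kinetics, but both cell types sit at the same density in the same matrix. It should only skew the comparison if their gels differ in depth or receive different volumes. Raising the lymphatic dose would itself create a mismatch.

I'm confident the recipe should carry over unchanged. I'll reply that the stimulated lymphatic gels get serum-free Medium 199 with the insulin-containing supplement, 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. I'll make one warm batch for both cell types, leaving the four factors out of the portion for the unstimulated controls. My one precaution is to keep gel and feed volumes identical across the two arms, in the same plate format.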